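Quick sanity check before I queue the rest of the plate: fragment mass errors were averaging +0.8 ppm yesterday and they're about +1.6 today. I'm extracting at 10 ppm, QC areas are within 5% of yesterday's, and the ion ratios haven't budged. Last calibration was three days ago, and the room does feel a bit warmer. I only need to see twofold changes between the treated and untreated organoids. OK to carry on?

Yes, carry on. A shift of 0.8 ppm is ordinary daily drift, plausibly from the warmer room, and +1.6 ppm sits comfortably inside your 10 ppm window. With QC areas within 5% and steady ion ratios, nothing here threatens a twofold comparison.

Keep a QC every eight to ten injections, with treated and untreated samples interleaved. I'd only stop to recalibrate if errors approach 5 ppm, and investigate if QC areas or ratios move by more than about 20%.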